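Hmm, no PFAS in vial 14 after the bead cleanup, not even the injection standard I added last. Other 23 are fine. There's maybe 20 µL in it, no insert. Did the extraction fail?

Probably not. The injection standard went in after the cleanup, so a failed extraction wouldn't remove it. With only 20 µL in a standard vial and no insert, the needle almost certainly drew air.

First work out why the volume is low, because that decides the rescue. If 20 µL is about what you intended and you just missed the insert, transfer it to a conical polypropylene one, flick out any bubble at the tip and reinject. Check that the needle depth suits the insert. It may be your only shot, so try the same volume of a standard first.

If the other vials hold much more, look for a loose or split cap, which would suggest evaporation. In that case, restore the volume with your final solvent, vortex well to rinse the walls and reinject. If the cap is sound, check the bead tube for extract left behind, and put it back on the magnet to recover it. Don't add more injection standard yet, as it should already be there. If you added labelled standards before extraction, they will correct the concentrations for lost or diluted extract, although a short transfer will make their apparent recovery low and may raise your reporting limit.

The reinjection will settle it. If everything appears, with labelled standard responses within your usual limits, use that result and record the first as a missed injection. If the analytes and extraction standards appear without the injection standard, that addition was missed. If only the injection standard appears, the extraction did lose them, perhaps on the beads or in a discarded fraction. If there is still nothing, check the vial position in the sequence, then re-extract from retained sample.

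Keep the beads and any washes until you have a good injection, and don't report the first run as a non-detect.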